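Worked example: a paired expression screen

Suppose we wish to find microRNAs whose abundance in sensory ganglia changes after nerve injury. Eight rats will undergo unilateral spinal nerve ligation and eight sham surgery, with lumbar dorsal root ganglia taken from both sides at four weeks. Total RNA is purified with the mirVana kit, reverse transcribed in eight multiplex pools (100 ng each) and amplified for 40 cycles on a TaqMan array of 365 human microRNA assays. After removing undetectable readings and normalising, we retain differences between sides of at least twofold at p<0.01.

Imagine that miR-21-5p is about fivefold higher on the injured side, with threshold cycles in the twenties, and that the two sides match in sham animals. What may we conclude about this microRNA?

We may conclude that nerve ligation raises miR-21-5p about fivefold in the injured-side ganglia at four weeks, relative to the opposite side.

Using human assays on rat RNA could matter where the sequences differ, but mature miR-21-5p is identical in the two species, so this assay measures its intended target. Threshold cycles in the twenties are comfortably within the measurable range, and a fivefold change corresponds to about 2.3 cycles, well beyond ordinary technical scatter. The matching sides in sham animals argue against surgical exposure or natural asymmetry as the cause. Which cells make the extra miR-21-5p, and whether it contributes to pain, are questions for subsequent experiments.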